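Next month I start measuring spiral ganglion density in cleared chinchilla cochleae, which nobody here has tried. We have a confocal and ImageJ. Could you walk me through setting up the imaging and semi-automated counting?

I'd immunolabel the neurons, clear in ethyl cinnamate and count in sampled 3D volumes of Rosenthal's canal. Pilot two spare ears first, and check your objective's working distance and solvent tolerance, because reaching the ganglion is the likeliest obstacle.

- Perfuse 4% paraformaldehyde through the opened windows and fix overnight. Thin the capsule, then decalcify in 10% EDTA at pH 7.4 with rocking and regular changes until soft, allowing two to four weeks.
- Permeabilise, block and label with beta-III tubulin or HuD, starting around 1:200, followed by a far-red secondary to avoid autofluorescence. Allow about a week for each antibody. HuD highlights cell bodies with less interference from fibres, but test it in chinchilla.
- Dehydrate through graded ethanol, including two absolute changes, then clear for at least a day. Cloudiness usually means residual water. Mount in a glass chamber, since the solvent attacks some plastics.
- Take a 10× overview to locate basal, middle and apical regions. Collect about three stacks per region at 20×, with pixels below 1 µm and roughly 2 µm steps. Correct the depth scale for refractive index mismatch, which is substantial with an air lens.
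- In Fiji, outline the canal every few slices, interpolate the outlines and calculate its volume. Run TrackMate's LoG detector with your measured soma diameter, probably 15 to 20 µm, and keep detections inside the canal.
- Check against blinded hand counts at shallow and deep positions in each turn, aiming for agreement within 10%, then fix the settings.

Report neurons per cubic millimetre by turn, with the animal as the replicate. Process all groups identically, because shrinkage inflates density.

ITCN on well-separated optical sections is simpler if you want profiles per unit area for comparison with older papers. Get the UC Santa Barbara version, start at a threshold of 0.1 and calibrate against your hand counts. The version on the ImageJ website may lack the threshold field, in which case it runs at 0.0 and tends to overcount, so also check the setting behind any ITCN densities you compare with.

If the centre stains poorly or lies beyond reach, bisect the cochlea through the modiolus or cut 200 to 300 µm slices before staining.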